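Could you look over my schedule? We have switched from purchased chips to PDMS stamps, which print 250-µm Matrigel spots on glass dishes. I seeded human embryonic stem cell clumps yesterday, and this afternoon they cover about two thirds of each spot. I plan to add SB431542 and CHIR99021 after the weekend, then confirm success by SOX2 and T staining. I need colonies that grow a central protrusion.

Start today, while your spots are over half covered and matrix is still exposed. By Monday they will probably be confluent, and confluent colonies generally round up into domes. Give 10 µM SB431542 with 3 µM CHIR99021 for three days, replacing it daily. Replace any filled dishes with sparser ones.

Judge success in confocal side views, looking for a peak on a flat base. Your staining would usually show central SOX2 and peripheral T in domes as well. The ideal coverage isn't settled, so stagger a few spare dishes and compare shapes.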